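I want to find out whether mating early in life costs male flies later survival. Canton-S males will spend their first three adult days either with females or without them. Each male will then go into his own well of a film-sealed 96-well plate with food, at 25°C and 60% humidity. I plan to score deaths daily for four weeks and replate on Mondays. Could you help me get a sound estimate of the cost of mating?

Move both mated and virgin males to fresh plates every 2–3 days, on the same days. Canton-S males housed this way have poorer four-week survival with weekly changes, and larger wells do not rescue them. Replating only on Mondays would mix housing deaths into your estimate, and you cannot assume that they would fall equally on both groups. Frequent changes improve survival, although nobody has pinned down why. Spread both groups across every plate, keep your daily counts, and book transfers for Monday, Wednesday and Friday.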